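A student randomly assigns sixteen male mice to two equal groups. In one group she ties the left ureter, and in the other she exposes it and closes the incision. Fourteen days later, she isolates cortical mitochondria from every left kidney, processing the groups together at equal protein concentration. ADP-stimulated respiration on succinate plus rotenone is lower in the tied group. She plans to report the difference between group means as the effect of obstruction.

**1. How do such data arise, and when can the control mislead?**

Isolated mitochondria consume oxygen when given substrate and ADP, and the effect is read against a control rate. Trouble arises when that rate comes from the obstructed mouse's other kidney, which handles extra filtration and shares its circulation. After 14 days, its mitochondria can also be substantially impaired, so similar rates may conceal damage on both sides.

**2. Could that shared impairment distort her comparison?**

No. Her control kidneys come from separate mice whose ureters were never tied. These are time-matched shams, exactly the reference needed to estimate the effect of obstruction. Her planned reading is sound.

**3. How should she finish the analysis?**

She should average technical replicates to obtain one value per mouse, subtract the sham mean from the obstructed mean and report a Welch 95% confidence interval. The standard error is √(s₁²/8 + s₂²/8), where s₁ and s₂ are the group standard deviations. An interval wholly below zero supports reduced succinate respiration in the obstructed kidney at day 14.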